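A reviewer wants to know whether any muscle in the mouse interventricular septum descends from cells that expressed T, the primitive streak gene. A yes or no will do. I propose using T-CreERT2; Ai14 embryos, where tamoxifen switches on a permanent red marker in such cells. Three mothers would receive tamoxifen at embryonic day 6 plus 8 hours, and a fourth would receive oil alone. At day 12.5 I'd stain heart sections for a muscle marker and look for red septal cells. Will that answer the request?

The words that matter are "whether any". Your reviewer is asking about ancestry, and your answer makes no claim about when the cells left the streak.

This dose misleads people who use it to infer timing. In T-CreERT2; Ai14 hearts it marks roughly a third of ventricular muscle, which comes from the earliest leavers, and most of the later-derived atrial and outflow muscle. Putting those groups in order takes separate litters dosed successively later. For your purpose, though, a tamoxifen-dependent red cell counts equally whether its ancestor was marked an hour after dosing or a day after.

Treat the four mothers as proposed and collect at day 12.5. Section through the septum, stain for muscle, and image treated and oil-only hearts with identical settings. Look for cells carrying both the red reporter and the muscle marker. If they are present after tamoxifen and absent after oil, tell the reviewer that the T lineage contributes to septal muscle. Go ahead with the single dose.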